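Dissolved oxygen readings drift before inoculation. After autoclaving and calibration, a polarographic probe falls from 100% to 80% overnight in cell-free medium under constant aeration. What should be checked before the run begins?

Check polarization first, because a probe calibrated too soon after connection drifts downward as its current settles. It usually needs at least six hours on a powered transmitter. If the trace has flattened, recalibrate at operating conditions and watch it for two to four hours. Holding within about 2% suggests the calibration was simply premature.

If timing does not explain it, or the drift continues, check these in order:

- Confirm that temperature, pressure and gas composition match those at calibration. Adding 5% CO2 to air explains only about five percentage points.
- Inspect the membrane for damage and the electrolyte for loss or bubbles, since autoclaving stresses both. Replace them if suspect, then resterilize, repolarize and recalibrate. Try drying the connector and swapping the cable first, as neither breaks sterility.
- Rule out contamination, especially if the decline is accelerating. Look for turbidity, a pH shift or organisms under the microscope. A rapid fall with the gas off and stirring on suggests microbial oxygen consumption. If confirmed, discard the medium and resterilize.

Before inoculating, confirm that the probe reads near zero under nitrogen and returns to a stable 100% with air. If it stays sluggish or keeps drifting, replace it, because a falsely low reading will make the controller oversupply oxygen.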